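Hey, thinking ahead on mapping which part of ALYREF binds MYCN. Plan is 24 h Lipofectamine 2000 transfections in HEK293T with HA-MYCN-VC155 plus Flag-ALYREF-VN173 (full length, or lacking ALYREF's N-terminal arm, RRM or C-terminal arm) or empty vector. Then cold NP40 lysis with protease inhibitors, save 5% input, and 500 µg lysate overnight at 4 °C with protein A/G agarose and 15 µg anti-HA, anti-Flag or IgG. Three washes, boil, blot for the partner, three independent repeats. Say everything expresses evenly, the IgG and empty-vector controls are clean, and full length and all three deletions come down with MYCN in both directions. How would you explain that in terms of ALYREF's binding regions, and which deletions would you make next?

The obvious reading is that no single region is essential because ALYREF has redundant MYCN-binding surfaces. Its two arginine-rich arms would be plausible candidates, and you would normally move on to double deletions.

You might wonder whether overexpression in HEK293T encourages an association that is weak at native levels. That alone wouldn't stop me mapping there, but these particular tags would. VN173 and VC155 are the complementary fragments of split Venus. At high expression they can assemble with little help from their fusion partners, and once folded together they are essentially irreversibly joined. Over 24 hours, that can accumulate plenty of complex that survives NP40 lysis and three washes.

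Every deletion still carries VN173, so even one that has lost its MYCN-binding site could come down in both directions. IgG only controls for sticking to antibody and beads, and a truly empty vector has no Venus fragment to assemble. If yours expresses Flag-VN173 alone, a clean result is more reassuring, but only if that fragment reaches comparable levels in the nucleus.

So I wouldn't infer redundant binding regions from this result, or make further deletions yet. You could get the same blots with one essential region, several redundant ones or no specific binding.

Remake the existing panel as plain HA-MYCN and Flag-ALYREF, without the Venus fragments, and check that the deletions still reach the nucleus. Run the co-IPs with and without nuclease, since ALYREF could also associate through RNA. If one deletion now loses MYCN, subdivide that region and test whether it binds alone. If all three still bind, redundancy becomes a reasonable explanation, and I would then test each arm and the RRM individually, on an inert carrier if they are too small to express well.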